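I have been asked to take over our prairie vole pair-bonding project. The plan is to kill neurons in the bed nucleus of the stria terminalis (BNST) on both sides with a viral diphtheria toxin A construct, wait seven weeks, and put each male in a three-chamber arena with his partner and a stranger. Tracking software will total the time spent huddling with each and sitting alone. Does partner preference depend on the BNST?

A tracker gives a resting animal and one recovering from a seizure the same score. That matters because this toxin, used bilaterally against BNST GABAergic neurons, leaves practically every male mouse epileptic by two months, and over a third dead by four. Nonselective ablation causes seizures too. I can't assume voles follow mice, but new surroundings bring those seizures out, and my arena will be new.

So I'll film lesioned and control voles going into fresh cages at week seven, repeating around week nine if I can. A colleague will grade coded clips on the modified Racine scale, from facial movements through nodding, clonus, rearing and falls to death. I'll also go through any unexplained losses. Uneventful footage would reassure me only partly, since occasional seizures are easy to miss.

If anything looks convulsive, or voles sit inexplicably still, my first move will be synchronized video and EEG in a few per group during the preference test, entry included. I'm holding off on calling time alone a bonding deficit until those clips are scored.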